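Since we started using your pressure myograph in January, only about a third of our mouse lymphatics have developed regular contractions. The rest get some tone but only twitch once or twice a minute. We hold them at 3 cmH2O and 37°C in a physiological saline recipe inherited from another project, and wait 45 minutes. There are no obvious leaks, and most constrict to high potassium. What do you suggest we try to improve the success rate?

First check which vessel you are using, because mouse lymphatics differ greatly by region. Mesenteric and other visceral vessels often develop tone but contract weakly or rarely, even when healthy. Popliteal and inguinal-axillary collectors are much more dependable, and popliteals typically give around 5 to 15 contractions a minute at your settings.

If you already use a peripheral vessel, I would suspect the inherited saline next. A potassium response shows that the muscle can contract, but says little about its pacemaker.

- Try an established lymphatic buffer containing, in mM, 146.9 NaCl, 4.7 KCl, 2 CaCl2, 1.2 MgSO4, 1.2 NaH2PO4, 3 NaHCO3, 1.5 Na-HEPES and 5 glucose, at pH 7.4 at 37°C. Add 0.5% BSA for dissection and in the lumen. It needs no CO2, whereas a recipe with 25 mM bicarbonate turns alkaline without gassing. Check your recipe's glucose too, since levels around 25 mM can slow mouse popliteal vessels.
- Measure osmolality in both the bottle and the used bath, aiming for about 290 to 300 mOsm/kg. Warm chambers evaporate quickly, which concentrates the salts and can disturb the rhythm, so superfuse at about 0.5 ml/min.
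- Consider dissection damage. Handle only the ends or surrounding fat, avoid stretching, and leave a little fat rather than cleaning too closely. Mount promptly and keep air out of the lumen.
- Check the pressure zero at bath level, and keep both ends equal, since flow inhibits pumping. Briefly raise pressure to 8 to 10 cmH2O, remove the slack, and return to 3.

The quickest test is to give your next twitching vessel the new buffer for 30 minutes, then try 2, 5 and 7 cmH2O for five minutes each. Improvement with the buffer implicates the saline, while a rhythm only at higher pressure suggests an offset or slack. If neither helps, mount a minimally cleaned popliteal from a young adult wild-type mouse. Should that pump well, look to your usual vessel, strain or handling.

Save the potassium test for the end, so it cannot disturb equilibration.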